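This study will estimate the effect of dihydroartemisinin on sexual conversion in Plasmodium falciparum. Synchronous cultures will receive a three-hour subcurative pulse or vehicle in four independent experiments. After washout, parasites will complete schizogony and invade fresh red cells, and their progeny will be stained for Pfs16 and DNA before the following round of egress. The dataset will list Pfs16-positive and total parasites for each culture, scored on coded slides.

We will calculate conversion directly as 100 × Pfs16-positive parasites / total parasites in each culture. That fraction can mislead when rings are exposed to dihydroartemisinin and stained within the same cycle, where an increase needs confirmation from day-4 morphology or an independent reporter. Here, the scored parasites belong to the generation after exposure, for which the available evidence shows staining agreeing with reporters and gametocyte counts. Pfs16 will therefore serve as the primary endpoint. We will compute the treated-to-vehicle ratio within each experiment and report the geometric mean with its confidence interval.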